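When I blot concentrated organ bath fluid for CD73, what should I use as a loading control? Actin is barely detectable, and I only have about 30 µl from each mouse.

Use a total protein stain on the membrane, and load the same fraction of each bath. There is no dependable housekeeping protein for bath fluid. Actin there largely reflects cell damage or vesicles, so a faint band is expected.

I'd use a fluorescent stain such as Revert or SYPRO Ruby blot stain, imaged after transfer and before blocking. It costs no extra sample, and Ponceau is often too insensitive for these lanes. Stain-free gels are also convenient if you have the imager and enough protein.

Keep bath volume and incubation time constant, bring every concentrate to the same final volume, and express CD73 relative to tissue wet weight. Treat the stain mainly as a check on loading and transfer, because if your treatment increases general protein release, dividing by total protein could hide a real change.

If the stain is too faint, or filter recovery varies, add a fixed amount of a foreign protein to each bath sample before concentrating. Around 20 to 50 ng of recombinant GFP per sample is a reasonable start for antibody detection. It is retained by a 10 kDa filter and runs at 27 kDa, well clear of CD73 at about 60 to 70 kDa, so you can cut the membrane and probe both. Added to existing concentrates, it controls only for loading and transfer. Avoid BSA as a spike or carrier, since it runs almost on top of CD73.

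With 30 µl, mixing 15 µl with 5 µl of 4× sample buffer gives you up to two runs per mouse, so I'd skip the protein assay. Work out the antibody conditions on tissue lysate first, including whether it needs nonreducing conditions, and run that same lysate on every gel as a positive control and a reference between blots.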